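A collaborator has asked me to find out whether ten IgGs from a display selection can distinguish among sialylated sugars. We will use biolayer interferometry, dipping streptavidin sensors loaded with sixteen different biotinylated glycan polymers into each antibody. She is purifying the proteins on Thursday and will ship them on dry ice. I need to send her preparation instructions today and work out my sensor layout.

Ordinarily I would request additive-free PBS and a size-exclusion report, but that leaves the IgG unprotected on dry ice and relies on a test that can miss the damage. Frozen antibody can pick up binding to a subset of ligands, which would resemble the discrimination we are seeking.

My instructions will be to neutralize the eluates immediately, exchange into PBS, quantify, and mix 400 µL of each with 100 µL of 1 M trehalose before freezing. The final 0.2 M sugar is protective, as 1% bovine serum albumin would be, and I must allow for the 20% dilution. She should freeze single-run vials rapidly and send a chilled, never-frozen portion separately. I also want an antibody with a known protein target prepared in the same way.

I only know of this effect on glycan microarrays, so my first sensors will test it here. I will cycle some of the chilled, additive-free control through dry ice and see which polymers it newly binds. Those sensors remain in every layout as warnings. Responses confined to them, or following negative charge regardless of structure, will need fresh protein and a separate assay.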